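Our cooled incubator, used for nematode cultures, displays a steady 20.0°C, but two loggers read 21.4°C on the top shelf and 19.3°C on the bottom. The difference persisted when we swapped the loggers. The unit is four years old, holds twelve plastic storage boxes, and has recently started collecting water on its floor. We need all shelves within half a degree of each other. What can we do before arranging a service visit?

My best bet is poor air circulation, and the new water suggests an iced cooling coil or blocked condensate drain. A weak fan or tightly packed boxes could also let cold air pool at the bottom. Your swap shows that the gradient is real, and changing the set point won't remove it.

Check the fan first, since that takes a minute. Hold the door switch closed and see whether a strip of tissue flutters at the air outlet. Little movement suggests ice or a failing fan, while a strong draft points toward the boxes. Look for frost on the back panel too.

Next, move the cultures to another incubator, unplug the unit, and leave it open for 24 hours with towels inside. Do this even if you see no ice, because the coil is often hidden. Flush the drain with warm water from a syringe and check that the cabinet is level. Clean the door gasket and close it on a strip of paper at several points. If the paper slides out freely, humid air is getting in, so reseat or replace the gasket.

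Restart it empty and log overnight, with each logger in the middle of its shelf. Then repeat with the boxes in, leaving about 5 cm at the walls, 2 to 3 cm between boxes, and the vents clear. If it is only uneven when loaded, stagger the boxes or remove a few. Book the service if it is uneven when empty, the fan stays still, or ice and water return within a couple of weeks.

Check the uniformity specification as well, since a model rated at ±0.5°C can have shelves a full degree apart. A small, low-voltage computer fan inside may close that gap. Meanwhile, keep cultures you are comparing on one shelf with a logger, and note where current experiments sat, because two degrees noticeably changes development and lifespan.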